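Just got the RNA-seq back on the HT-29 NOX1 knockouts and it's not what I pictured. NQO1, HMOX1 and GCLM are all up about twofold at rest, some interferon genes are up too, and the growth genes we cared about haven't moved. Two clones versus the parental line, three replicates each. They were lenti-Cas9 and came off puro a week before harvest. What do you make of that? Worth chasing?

My best bet is that this reflects how the lines were made. NQO1, HMOX1 and GCLM indicate mild NRF2 activation, and both that and interferon signalling can follow transduction, selection or cloning, none of which your parental cells experienced. Two clones also give you only two independent knockouts, however many replicates you sequence.

It's worth one qPCR experiment. Compare both clones with parental cells and two or three identically made non-targeting clones, all three to four weeks off puromycin and at matched density. Measure those three genes plus IFIT1 and ISG15, and test for mycoplasma.

If the signature fades or appears in the controls, drop it. If it stays knockout-specific, try NOX1 rescue or fresh Cas9 RNP pools. Before accepting the negative growth result, confirm loss of NOX1 activity and run a growth curve.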